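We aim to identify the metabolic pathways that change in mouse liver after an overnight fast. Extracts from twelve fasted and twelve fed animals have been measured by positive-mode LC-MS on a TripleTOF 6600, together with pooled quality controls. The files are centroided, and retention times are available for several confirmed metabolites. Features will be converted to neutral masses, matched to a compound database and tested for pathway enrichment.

Enrichment depends on which compounds receive masses, so we will validate that stage first. CAMERA requires two related ions in a group. On these files, centWave's default `prefilter = c(3, 100)` may retain most protonated ions but remove most adducts and fragments, silently dropping metabolites from their pathways.

We will therefore begin XCMS peak picking with `prefilter = c(0, 0)`, `noise = 0`, `snthresh = 6`, `ppm = 15` and `mzdiff = 0.01`, with peak widths matched to our chromatograms. From raw pooled spectra, we will record the co-eluting companions of confirmed metabolites across the intensity and retention ranges, including early eluters. Stricter thresholds will be accepted only if those companions remain.

After `groupFWHM`, we will annotate with and without `groupCorr`, lowering its cutoff if it separates known partners. Enrichment will proceed once we have counted correct masses and explained the failures. Unannotated features will remain tentative [M+H]+ candidates requiring verification.

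Support for these settings is limited and does not cover false discoveries or quantitative precision. We will confirm their benefit by also processing the pools with the default prefilter.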